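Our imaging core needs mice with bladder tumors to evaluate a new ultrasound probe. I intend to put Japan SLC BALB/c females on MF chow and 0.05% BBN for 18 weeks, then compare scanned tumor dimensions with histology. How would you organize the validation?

Ordinarily you would scan and section just the bladder, but in these mice that misses most cancers. With this feed and exposure, they chiefly develop invasive renal pelvic or ureteral carcinoma, which likely accounts for their wasting and shortened survival. Fewer than a fifth will offer a bladder cancer to measure.

If you keep the females, hold the chow constant and section both pelves, both entire ureters and the bladder at decline, death or week 17. Since your probe needs bladder targets, validate it in C57BL/6J males.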